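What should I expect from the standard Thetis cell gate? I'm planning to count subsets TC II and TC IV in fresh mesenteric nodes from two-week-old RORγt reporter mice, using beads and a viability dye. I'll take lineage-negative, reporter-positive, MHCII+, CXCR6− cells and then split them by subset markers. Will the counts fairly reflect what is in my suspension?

Best answer. People usually ask about lymphoid tissue inducer cells sneaking in, but your CXCR6 exclusion handles those.

The other thing to weigh is the yes-or-no cut made before subsets are identified. Such cuts shortchange any group whose signal straddles the line. TC I are the local example: they have so little RORγt that 40–50% fall outside a reporter gate in these nodes. That is why total TC I are counted as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells without reference to RORγt.

For that to affect you, your subsets would have to be similarly dim. You are counting TC II and IV, which express more RORγt and are properly captured by the conventional gate. Expect representative counts, with the ordinary sampling scatter of rare cells. Draw the threshold using a reporter-free animal and go ahead with your scheme.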